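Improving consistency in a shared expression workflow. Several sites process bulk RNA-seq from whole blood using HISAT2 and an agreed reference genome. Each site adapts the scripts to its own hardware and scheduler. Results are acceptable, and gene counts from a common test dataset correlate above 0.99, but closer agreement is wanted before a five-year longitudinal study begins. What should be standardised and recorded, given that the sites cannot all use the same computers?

Standardise the software environment by distributing one versioned Nextflow or Snakemake workflow with containers pinned by digest. Sites should change only a profile covering scheduler, paths and resources.

Share the same genome, annotation and prebuilt HISAT2 index, verified by checksum. Fix trimming, strandedness, multimapping, counting, random seeds and the handling of globin reads. Align samples whole or split them identically everywhere, since HISAT2 learns splice sites within each run and splitting can make a few multimapped reads look unique. Each run should record input checksums, workflow version, parameters, chunk and thread counts, containers and QC.

Correlation and alignment rate can hide systematic differences, so check unique reads and secondary alignments and compare test counts gene by gene, aiming for identical values and tracing discrepancies to the first differing step. Repeat after any system change.

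Over five years, laboratory variation will probably matter more, so also harmonise collection tubes, extraction and library kits, record lots and include a common reference RNA in each batch. Archive containers and FASTQs so everything can be reprocessed together.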